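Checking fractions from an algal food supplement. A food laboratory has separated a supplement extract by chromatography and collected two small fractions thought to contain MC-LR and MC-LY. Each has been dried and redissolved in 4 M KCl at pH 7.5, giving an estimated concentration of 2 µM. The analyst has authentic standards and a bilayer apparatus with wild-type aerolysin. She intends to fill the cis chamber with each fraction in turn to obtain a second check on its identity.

Both fractions must first be diluted with recording electrolyte. Dilute the suspected MC-LR 40-fold to 50 nM, and the suspected MC-LY at least 80-fold to 25 nM or less. Record fractions and standards at 160 mV, since hydrophobic congeners leave too slowly at 100 mV.

Using the fractions neat might seem to promise faster data. However, aerolysin traps these peptides efficiently and can retain them for hundreds of milliseconds. In excess, they produce blockades with two levels that often do not end, obscuring the depth on which identification depends.

Check that each event has one level and returns to the open current. Collect over 500 events per fraction across at least three pores, and calculate blockade as 100 × (I₀ − I)/I₀, where I₀ is open current and I is blocked current. Compare Gaussian peak positions with the standards, then confirm by spiking a further diluted aliquot so that the total stays in range.

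These working concentrations are not established for supplement extracts. Run a short dilution series to verify that event shapes stay clean.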